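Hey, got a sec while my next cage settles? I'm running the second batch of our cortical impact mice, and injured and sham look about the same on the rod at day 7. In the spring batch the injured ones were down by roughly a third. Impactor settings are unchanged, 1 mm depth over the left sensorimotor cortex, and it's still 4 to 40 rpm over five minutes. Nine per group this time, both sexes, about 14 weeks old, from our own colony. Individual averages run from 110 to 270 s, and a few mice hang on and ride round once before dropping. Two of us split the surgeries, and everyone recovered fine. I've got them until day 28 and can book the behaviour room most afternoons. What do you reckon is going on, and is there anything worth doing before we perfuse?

My guess is that the rod is missing a deficit that has partly recovered by day 7, which is common after a 1 mm impact. For the remaining cages, note the time of the first full ride round as well as the fall, since clinging can flatter injured mice.

The injuries could also be milder than in spring, because zeroing and craniotomy position vary even with identical settings. Or the spread, with nine per group and both sexes, may be hiding a modest effect.

Before perfusing, I'd do the following:

- Plot the scores by surgeon and sex, against baseline if you have it. One surgeon's mice looking normal would hint at technique.
- Film a five-minute grid walk this week, then on days 14, 21 and 27. Score foot faults per step blind, expecting more on the right.
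- Add a cylinder test for forelimb asymmetry, or a narrow beam for right hindfoot slips. These deficits usually outlast the rotarod's.
- Check the impactor's tip and actual velocity, and compare how you each zero on the dura.

At day 28, cut serial sections for lesion volume and position against the spring brains, and check the shams for drill damage. Matching lesions would point to the rod, while smaller or shifted ones would point to the surgery or device.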